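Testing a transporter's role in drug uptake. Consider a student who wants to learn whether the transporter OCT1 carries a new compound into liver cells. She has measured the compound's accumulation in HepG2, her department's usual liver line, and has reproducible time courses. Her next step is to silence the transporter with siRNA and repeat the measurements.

Unchanged uptake could wrongly exclude the transporter, because these cells may have almost none to silence. Even a published knockdown would not establish abundance. First obtain untreated samples from several unrelated HepG2 RNA-seq studies and calculate 1,000,000 × the gene's value / the protein-coding total. Values consistently below about one part per million, with the housekeeping gene TBP well detected, suggest that the gene is unexpressed and another line is needed. Transfection should wait until raw qPCR Ct values and a validated antibody show clear expression in the stock being used.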